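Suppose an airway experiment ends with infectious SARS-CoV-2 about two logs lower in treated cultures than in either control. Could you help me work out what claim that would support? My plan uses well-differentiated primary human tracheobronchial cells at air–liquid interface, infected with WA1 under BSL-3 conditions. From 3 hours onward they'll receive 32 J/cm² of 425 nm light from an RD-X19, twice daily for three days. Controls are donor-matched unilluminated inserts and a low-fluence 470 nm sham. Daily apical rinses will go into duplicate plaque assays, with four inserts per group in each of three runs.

I picture an infected cell three hours in. The virus has entered, but little progeny has been released. Then comes the first illumination, lasting roughly ten minutes if the irradiance is around 50 mW/cm². Flavins and porphyrins absorb the light and generate reactive oxygen species, the tissue may warm somewhat, and it has about half a day to recover. Six exposures total 192 J/cm².

Is that cell still a competent host when I rinse it? The low-fluence sham matches handling, but not heat or oxidative load. For cell loss alone to explain a hundredfold drop, most virus-producing cells would have to disappear, which should be conspicuous. Subtler stress could compound over several rounds of infection, but differentiated airway epithelium is comparatively robust, and these are brief, separated doses to weakly absorbing tissue. I doubt injury is the main explanation, although plaque counts cannot themselves establish tolerability.

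Next I follow a released virion. It sits in a thin, exposed film of mucus and may receive one or two doses before collection. It could lose infectivity there even though its parent cell produced virus normally. That could account for a substantial share of the drop, especially if rinsing closely follows illumination. Yet it would still be a real loss of infectious virus from the airway surface, so it limits only the mechanistic claim. Unlike a drug, the light cannot carry over into the plaque assay.

I would claim that this 425 nm regimen, begun three hours after infection, reduces apical infectious WA1 about a hundredfold in primary human airway cultures. That leaves open whether it inhibits intracellular replication, is wavelength-specific at equal fluence, or benefits patients. To add that it does so without harming the tissue, I would measure barrier resistance, ciliary beating and viability in identically illuminated uninfected inserts, logging temperature during exposure.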